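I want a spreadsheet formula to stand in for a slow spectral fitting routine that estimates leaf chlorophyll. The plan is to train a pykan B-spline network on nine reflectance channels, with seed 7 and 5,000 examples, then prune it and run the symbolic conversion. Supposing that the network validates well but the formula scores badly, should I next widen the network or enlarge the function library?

Best answer. Both options treat one output of a search as the best that those settings can deliver. When a search commits to particular functions and then fits their constants, nearly indistinguishable starting points can end far apart. Pykan's conversion can behave this way, probably by magnifying floating-point noise. The same seed, with the same network score to six decimals, may give a fine formula or a worthless one. If you widen the network and things improve, you could be crediting the change for a lucky rerun.

Keep the architecture for now. Pass the whole calibration set through the pruned network just before converting, since pykan uses its latest cached activations. Afterwards, refit the constants jointly for about 200 steps without the sparsity penalty.

Failures can survive those fixes, so try about ten seeds, with about six identical repeats of at least three, including the worst and the one you mean to use. Save each formula immediately and score it on validation data against both the routine and the network. The second score, fidelity, exposes bad copies. If they remain common, train with power or Chebyshev edges and paste the network's own formula into your spreadsheet.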